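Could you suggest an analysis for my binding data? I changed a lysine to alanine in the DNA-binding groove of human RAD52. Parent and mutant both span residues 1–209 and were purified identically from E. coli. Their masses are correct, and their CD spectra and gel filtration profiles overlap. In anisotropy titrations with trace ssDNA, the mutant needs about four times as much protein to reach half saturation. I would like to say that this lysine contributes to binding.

A ratio read hastily from the midpoints would overstate your precision, so fit the complete curves before quoting it. The direct comparison itself is appropriate.

The extra concern with RAD52 arises for full-length protein and partial tail deletions. These can contain differing proportions of open and closed rings, with closed rings binding ssDNA roughly tenfold more weakly despite matching gels, masses and CD. Not every laboratory sees both, so with those constructs you would check by cation exchange and electron microscopy, then compare like forms.

Your proteins both stop at residue 209. The isolated N-terminal domain gives only closed rings, so the forms already match and need no separation. I would proceed as follows.

1. Verify both stock concentrations and express them in the same units.
2. Fit each replicate with the same binding model, making sure that the curves reach a plateau.
3. Report the ratio of apparent Kd values with a confidence interval, ideally from independent preparations.

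If that interval lies above one, you can conclude that the lysine contributes to ssDNA binding by this domain.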